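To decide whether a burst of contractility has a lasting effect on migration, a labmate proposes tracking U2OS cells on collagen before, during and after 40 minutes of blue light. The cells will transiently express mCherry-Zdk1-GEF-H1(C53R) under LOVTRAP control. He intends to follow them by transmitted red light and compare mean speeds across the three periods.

His "after" period needs evidence that GEF-H1 has left the cytosol, or continued stimulation could pass for a lasting effect. He should start with the NTOM20-CCL-moxBFP-CCL-LOV2 anchor, as unsystematic observations point to aggregation and weak recapture with plain TOM20-LOV2. Even so, only about half the cells will recapture after such long illumination. I would approve the plan once he adds mCherry imaging, compares speeds only in cells whose cytosolic signal falls toward baseline as mitochondria relabel, and reports how many tracks he discards.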